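# Check where the reads fall before ranking peptide genes

Some genes for short secreted peptides have far deeper RNA-seq coverage over a long 3′ untranslated region (UTR) than over their coding sequence (CDS). Whole-transcript TPM (transcripts per million) counts those UTR reads, so such a gene can rank among a gland's most highly expressed while its peptide is scarce or undetected in the secretion.

The likely explanation is that TPM overstates the amount of peptide-coding RNA. However, coding RNA could be abundant but poorly captured in the library, with the peptide scarce or hard to detect for another reason. The origin of the UTR excess is unknown.

If you use TPM to predict peptide abundance, inspect each leading candidate's alignments and verify its gene boundaries. Divide mean 3′ UTR depth by mean CDS depth, and compare with well-expressed transcripts of similar total and UTR length in the same library. If the candidate's coverage is even, keep TPM. If these controls are similarly skewed, address library bias first. If the candidate is much more skewed, rule out mapping errors, then rerank. This check detects the imbalance but cannot distinguish scarce coding RNA from poor capture.

The first thing to try is ranking all candidates by CDS depth, calculated as aligned bases within the CDS divided by its length. This removes the UTR's contribution, but it may not predict peptide abundance better, and it could demote a good candidate whose CDS was poorly captured. Report both rankings. Where they disagree, check the secretion by mass spectrometry. Untargeted runs can miss peptides, so use a calibrated, targeted assay before discarding an important candidate.

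The imbalance is established for a pair of related venom peptide genes in the ant *Tetramorium bicarinatum*. It is unusual even there, and its frequency elsewhere is unknown. Practical experience includes a similar mismatch between TPM and peptide in a related ant, and similar read imbalances in mice.

TPM remains appropriate when coverage is even, however long the UTR, although it never guarantees abundant peptide. It also suits comparing one gene across samples with the same coverage shape. Libraries that sequence only 3′ ends can hide the imbalance, so their rankings need peptide evidence. When a candidate owes its high rank to excess UTR reads, try the CDS ranking and measure the peptide before calling it a major product.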